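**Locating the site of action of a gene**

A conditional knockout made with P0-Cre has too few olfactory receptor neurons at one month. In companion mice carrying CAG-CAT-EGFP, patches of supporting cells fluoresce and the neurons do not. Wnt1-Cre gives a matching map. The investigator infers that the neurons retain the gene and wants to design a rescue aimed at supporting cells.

The rescue may target the wrong cells. With either driver, this reporter can leave neurons dark among labelled neighbours, whereas P0-Cre with ROSA26-lacZ reveals a neuronal subset. Laboratories differ here, so first remap your own mice with ROSA26-lacZ, staining for β-galactosidase and the neuronal marker OMP. Accept absent label only if the reporter recombines when P0-Cre acts and, after germline recombination, marks nearly every receptor neuron at one month. Because floxed loci recombine with different efficiencies, also test sorted neurons for the gene deletion itself.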